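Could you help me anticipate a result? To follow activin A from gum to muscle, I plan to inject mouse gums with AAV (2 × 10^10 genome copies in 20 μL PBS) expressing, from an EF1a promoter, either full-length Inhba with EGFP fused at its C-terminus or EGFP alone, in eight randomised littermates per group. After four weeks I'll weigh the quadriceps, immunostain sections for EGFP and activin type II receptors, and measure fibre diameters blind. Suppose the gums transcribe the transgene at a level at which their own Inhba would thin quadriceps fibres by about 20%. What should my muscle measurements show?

Your 20% expectation depends on the fusion transcript yielding as much active, circulating protein as native Inhba would. Activin A has to fold, dimerise, be cleaved from its prodomain and be secreted. Because the mature ligand is the C-terminal part of the precursor, EGFP would stay attached after cleavage. However, the chain ends just one residue after the last cysteine of the cystine knot, tucked close to the dimer interface. TGF-β family ligands generally tolerate additions there poorly, and you would be attaching a 27 kDa protein to each 13 kDa subunit. I would expect most activity to be lost through misfolding, retention or impaired signalling, however good transcription is.

The stain could also mislead you. Twenty microlitres is a lot for mouse gingiva, so some vector may reach the circulation and express elsewhere from EF1a. At this dose, quadriceps transduction should be low, depending on serotype, but even a little could rival the faint signal from a circulating ligand.

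Most likely, quadriceps weights and fibre diameters will be about the same in both groups, with nothing near 20% thinning. Type II receptors should stain in both, with little or no fusion-specific EGFP alongside them, even if the gums are green. That would not rule out native activin A acting from gum to muscle. I would use untagged Inhba for the atrophy test and, for tracking, a small epitope near the mature domain's N-terminus, after the furin site. Before injecting, compare conditioned media from tagged and untagged constructs for secreted dimer and SMAD2/3 activation.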